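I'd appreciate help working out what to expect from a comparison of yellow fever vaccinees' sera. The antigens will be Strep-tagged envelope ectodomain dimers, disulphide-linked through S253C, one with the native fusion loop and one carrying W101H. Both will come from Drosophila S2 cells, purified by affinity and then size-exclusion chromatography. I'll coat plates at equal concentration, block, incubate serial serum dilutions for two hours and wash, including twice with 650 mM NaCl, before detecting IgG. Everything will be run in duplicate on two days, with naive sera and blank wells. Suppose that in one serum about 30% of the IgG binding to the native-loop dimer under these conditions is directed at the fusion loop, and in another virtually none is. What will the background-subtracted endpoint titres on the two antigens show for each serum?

Let's split each serum's binding into fusion-loop antibodies and everything else. W101H removes a side chain central to most fusion-loop epitopes, so we expect it to remove most of the first part. The 30% already refers to this dimer under these washes, so we need no further correction for loop accessibility or salt.

Could the substitutions damage the rest of the protein too? S253C is shared by both antigens, so only W101H can create a difference. It changes one residue at the tip of domain II, and although that residue contacts the partner subunit, the disulphide holds the pair together. Secretion and size-exclusion purification also select against badly folded material. Some nearby dimer-dependent epitopes could be affected, but they would need to carry a substantial share of total binding to rival the 30%. Widespread damage is unlikely, and it would reveal itself as a drop with our second serum.

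Near the endpoint, signal is roughly proportional to the concentration of binding antibody. We therefore expect the first serum's W101H titre to be about 70% of its native-loop titre, for example 7,000 against 10,000, or slightly higher if some loop antibodies tolerate the substitution. The second serum should give essentially equal titres on both. That 1.4-fold drop is only half a twofold dilution step, so we should interpolate endpoints from the fitted curves, since the last positive well could be the same on both antigens or one step apart.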